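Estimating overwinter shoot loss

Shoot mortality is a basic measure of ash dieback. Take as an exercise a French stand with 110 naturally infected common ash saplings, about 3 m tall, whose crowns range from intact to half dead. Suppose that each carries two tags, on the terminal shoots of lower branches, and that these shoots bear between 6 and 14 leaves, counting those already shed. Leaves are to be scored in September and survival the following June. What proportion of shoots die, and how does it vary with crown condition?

Use all the tagged shoots. In June, record each as living, dead or missing, the last meaning that the branch was girdled below the annual shoot. Calculate mortality as dead / (living + dead), both overall and for each crown class. Then fit a logistic regression of shoot death on crown class, with sapling as a random effect because two shoots share each tree.

Pooling becomes misleading when the sample includes very vigorous shoots, those with more than 20 leaves. On naturally infected common ash saplings these are usually collar sprouts of badly damaged trees, and a small, unmatched comparison shows them to have less leaf necrosis and far fewer deaths by the next growing season. Including them can make the worst trees look better than they are.

In this exercise, the leafiest shoot has 14 leaves and every tag is on a branch terminal. The sample consists entirely of ordinary shoots, so the pooled proportion means just what it appears to mean. Analyse the shoots as one data set, and report the mortality proportions and the odds ratios for crown class.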